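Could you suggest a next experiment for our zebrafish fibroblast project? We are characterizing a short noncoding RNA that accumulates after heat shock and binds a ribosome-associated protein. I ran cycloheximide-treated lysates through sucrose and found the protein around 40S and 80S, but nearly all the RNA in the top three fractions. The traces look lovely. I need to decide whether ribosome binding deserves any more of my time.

Repeat the gradient after fixing the cells in about 2% methanol-free formaldehyde for 10 minutes at room temperature. Your RNA has parted from its binding protein, so it may have detached during handling. The gentle fixation used for translation factors could leave you with the same negative answer.

Keep cycloheximide present, stop fixation with 100 mM glycine and wash in cold PBS. The cells will be tough, so give them five 10-second microtip bursts on ice in detergent lysis buffer. Cross-linked polysomes tolerate this. Digest the collected fractions with proteinase K for an hour each at 42°C and 55°C before extracting RNA.

That dose has a narrow evidence base, so run 0, 0.5, 1 and 3% alongside it in your fish cells. For each, calculate the proportion of your RNA at 40S or beyond. Go up until it stops rising, staying below the dose where lysis fails, even if those lovely peaks widen.

Pursue the project if RNA and partner reunite while eIF3 stays centered on 40S, then verify binding with an unfixed pulldown.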